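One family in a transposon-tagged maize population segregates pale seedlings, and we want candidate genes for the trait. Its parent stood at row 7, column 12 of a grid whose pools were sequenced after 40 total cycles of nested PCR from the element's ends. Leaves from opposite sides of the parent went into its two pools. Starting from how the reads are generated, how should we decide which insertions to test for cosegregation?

Each junction amplifies with its own efficiency, which stays much the same from pool to pool. Approximately, then, reads = k × template amount × pool depth × e^n, where k is a constant, e is relative efficiency and n is cycle number.

Between junctions, e differs. With e = 0.8, 40 cycles leave about one ten-thousandth of the reference yield. This swamps the twofold difference between heterozygote and homozygote and can erase one end of an insertion. Demanding typical abundance or both ends could therefore eliminate the causal allele.

Between pools, the same junction has the same e^n, which cancels in the ratio. Multiplying counts by mean pool total divided by the pool's own total removes depth. What remains is template, which a germinal insertion supplies to both leaves and a somatic sector should supply to only one.

So sum whichever ends appear, set a low floor from unrelated pools, and list sites exceeding it in row 7 and column 12. Keep those shared with relatives for genotyping too. The cancellation is approximate, so tolerate even tenfold disagreement, and confirm inheritance in the segregating family.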